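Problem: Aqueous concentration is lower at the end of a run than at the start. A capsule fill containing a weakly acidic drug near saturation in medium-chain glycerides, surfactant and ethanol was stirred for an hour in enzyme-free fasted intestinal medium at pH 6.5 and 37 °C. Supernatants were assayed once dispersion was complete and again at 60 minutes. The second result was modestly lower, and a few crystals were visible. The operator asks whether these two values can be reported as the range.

Report the first value as the high and the 60-minute value as the low. An endpoint can mislead when lipase digests this kind of fill, because drug may drop into dense oil and precipitate within minutes, then partly return. Such runs need samples just before enzyme addition and about 5 minutes after it. This medium contains no enzyme, so that digestion-driven dip cannot occur. The crystals and modest decline fit ordinary precipitation after dilution, which proceeds towards equilibrium. The usual first and last samples are suitable.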